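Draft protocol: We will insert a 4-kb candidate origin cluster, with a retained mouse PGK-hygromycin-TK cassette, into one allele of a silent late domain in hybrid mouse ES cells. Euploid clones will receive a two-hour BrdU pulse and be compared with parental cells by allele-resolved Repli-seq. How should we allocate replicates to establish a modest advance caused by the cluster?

Comments: Aneuploidy often troubles ES cell comparisons, but using euploid clones deals with it.

However, every edited sample gains a transcription unit along with the candidate. Replication of an experiment cannot separate two changes that always travel together, and transcription can itself advance timing, probably through elongation. More clones could simply make a marker effect look like convincing origin activity.

Mouse PGK on this cassette can produce just such a modest advance, while human PGK doesn't detectably. The contrast is known at only one locus, but human PGK rarely shifts others.

1. Substitute human PGK, verified by sequencing.
2. Keep its transcript short, terminated and pointed away from long genes.
3. Divide biological replicates among parental, cassette-only and test lines.
4. Calculate edited-minus-homolog log2(early/late) in 50-kb bins, subtracting the parental difference.
5. Check nascent RNA by allele. If the control advances or the cluster raises transcription, excise the cassette and measure again.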